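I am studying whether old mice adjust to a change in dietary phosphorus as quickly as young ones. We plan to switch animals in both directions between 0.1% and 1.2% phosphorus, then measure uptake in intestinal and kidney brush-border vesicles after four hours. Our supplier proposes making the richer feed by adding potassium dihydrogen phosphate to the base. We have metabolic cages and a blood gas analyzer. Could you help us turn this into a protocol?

A quick result could report an age difference in phosphate adaptation that really reflects how the mice handle acid or potassium. Your supplier's salt changes all three, and a chloride control would leave the acidity unmatched. Even the direction of the response is in question, because increased intestinal uptake after acidic high-phosphate meals has not been reproduced in rats given pH-matched meals.

1. Ask for mixed salts. Estimate the dibasic molar share from 1/(1 + 10^(pKa − pH)), taking pKa as about 7. At pH 7.2, a starting formula for your richer feed is 41.3 g K2HPO4 with 17.7 g NaH2PO4 per kilogram. Verify its final phosphorus content.

2. Suspend each finished feed, including the base, in water in exactly the same way, and adjust the feeds until their pH values agree. This is the step that matters most.

3. Total the sodium and potassium, then equalize them or add controls, since this formula supplies almost 2% potassium. Check bicarbonate and urine pH at both ages, because matching the food does not guarantee matching metabolic acid loads.

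4. Use one feeding schedule and one delay before sampling. A long fast can erase plasma phosphate differences while transport differences remain.

5. Weigh the food on the switch day and multiply the amount eaten by its phosphorus fraction. Animals moved to low phosphate may eat considerably more.

6. Confirm that high phosphate increases urinary phosphate and reduces renal uptake. Rely on measured transport, which protein abundance may not follow.

If intestinal uptake increases, feed the base, the supplier's version and the blend concurrently, with cations controlled. An increase with both rich feeds supports phosphate, while one limited to the supplier's version points to formulation.

That check is worthwhile because the rat evidence is slight, laboratories differ, and no mechanism is known. Your vesicles will also tell you nothing about paracellular absorption.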